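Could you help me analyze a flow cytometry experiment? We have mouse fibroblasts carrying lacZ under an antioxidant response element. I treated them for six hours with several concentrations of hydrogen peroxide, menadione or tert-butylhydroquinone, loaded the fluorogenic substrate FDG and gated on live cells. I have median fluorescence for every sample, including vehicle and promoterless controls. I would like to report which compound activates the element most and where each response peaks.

A quick ranking by fluorescence could favor the gentlest compound and mistake the onset of reporter damage for a response peak. FDG needs working β-galactosidase, and oxidants can inactivate that enzyme or hinder its synthesis to differing degrees. This can happen inside your live gate without disturbing either control.

Base the comparison on RNA. Repeat the series in three independent experiments and measure lacZ and a native target such as Nqo1 by quantitative RT-PCR. Include controls without reverse transcriptase and a reference shown to be unaffected. For efficient primers, calculate 2^(ΔCt vehicle − ΔCt compound), where ΔCt is target minus reference Ct. Take rankings and peaks from those curves.

Then establish where cytometry is trustworthy, because the evidence is limited and may not transfer to fibroblasts. Incubate lysate from untreated LacZ-expressing cells with every concentration for six hours, without reductant, and divide its activity by the vehicle value. Also expose cells expressing lacZ constitutively, measuring both fluorescence and message. Keep only concentrations where lysate activity holds and fluorescence keeps pace with message. Do not rescale the others by their lysate losses.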